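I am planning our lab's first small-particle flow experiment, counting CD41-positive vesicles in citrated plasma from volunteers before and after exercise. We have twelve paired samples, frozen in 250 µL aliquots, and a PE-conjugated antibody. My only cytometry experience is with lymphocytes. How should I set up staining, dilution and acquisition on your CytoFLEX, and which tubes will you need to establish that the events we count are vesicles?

Plan a pilot on spare plasma first. We'll trigger on violet side scatter just above buffer noise, run at 10 µL/min and record two minutes per tube.

Thaw once at 37°C. Ideally, your plasma was spun twice at 2,500 g for 15 minutes before freezing. If not, tell us, because residual platelets shed CD41-positive fragments on thawing that spinning won't fully remove.

Spin the antibody at 17,000 g for ten minutes to clear aggregates, and titrate it. Stain 10 to 20 µL plasma for an hour at room temperature in the dark. Instead of washing, dilute in 0.1 µm filtered, calcium-free PBS. Try twofold steps from 1:50 to 1:1,600, choosing a range where counts fall proportionally while median PE stays constant, which shows that you're counting single particles.

Bring buffer alone, antibody in buffer, unstained plasma, a concentration-matched PE isotype, and stained plasma treated with 0.5% Triton. Vesicles should disappear with detergent, whereas antibody aggregates persist. Activated platelet supernatant makes a good positive control. We'll also need sizing and PE calibration beads, since the smallest vesicles go undetected and you should report the detection limit.

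Run each pair together in random order, flushing between tubes, and report events per µL of original plasma. Exercise concentrates plasma, so correct using hematocrit and hemoglobin if you have them.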